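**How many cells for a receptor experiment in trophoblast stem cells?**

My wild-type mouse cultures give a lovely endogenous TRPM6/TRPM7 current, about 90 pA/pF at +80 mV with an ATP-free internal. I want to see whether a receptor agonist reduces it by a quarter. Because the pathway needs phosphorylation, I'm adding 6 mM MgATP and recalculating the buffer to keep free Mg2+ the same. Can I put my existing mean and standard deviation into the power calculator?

**Best answer**

Those numbers won't describe your new recordings. Expect 6 mM MgATP to remove about three quarters of the current before the agonist arrives.

You may have read that TRPM6 makes the channel insensitive to MgATP, but that applies to reports on overexpressed heteromers. In your cell type, endogenous TRPM6 just moves half-inhibition from around 1.5 mM to around 3.2 mM. Here is how I would proceed.

1. **Work out the baseline.** Divide your ATP-free amplitude by 1 + ([MgATP]/3.2)^1.8, with concentration in mM. Assuming full block at saturation, you keep about 90% at 1 mM, 70% at 2 mM and 30% at 5 mM. At 6 mM you would have roughly 22 pA/pF, so your hoped-for effect shrinks from over 20 pA/pF to about 5.

2. **Lower the MgATP.** To support phosphorylation, begin at 1–2 mM, which predicts about 80–63 pA/pF. Include a positive control showing that the pathway still works, since the inhibition curve says nothing about its ATP requirement. Stay high only if mimicking cytosol is worth the lost signal.

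3. **Keep matching free Mg2+.** It is an inhibitor in its own right, with an IC50 of about 0.6–0.7 mM. Holding it steady does nothing to stop MgATP from inhibiting too.

4. **Pilot the recipe.** Alternate ATP-free and candidate internals on the same days. Let the current develop for around 400 seconds and read it at +80 mV, because external divalents leave very little inward current. The percentages above come from a fitted curve and may shift at your free Mg2+, so titrate and refit if your ratio disagrees.

5. **Verify the current.** It should rectify outwardly and be suppressed by high internal Mg2+. Seeing MgATP inhibition is no reason to think your cultures lack TRPM6.

6. **Now use the calculator.** Enter the mean and standard deviation from the final internal. Leak and noise don't shrink along with the channel current, so your ATP-free values could leave you short of cells.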